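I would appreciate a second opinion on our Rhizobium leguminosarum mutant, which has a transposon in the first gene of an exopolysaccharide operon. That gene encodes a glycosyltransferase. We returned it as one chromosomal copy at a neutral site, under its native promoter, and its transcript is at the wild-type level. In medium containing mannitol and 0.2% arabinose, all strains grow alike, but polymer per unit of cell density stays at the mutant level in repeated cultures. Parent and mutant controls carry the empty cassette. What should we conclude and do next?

Take the result at face value: this gene alone does not rescue the mutant. A correct glycosyltransferase can appear to fail when an induced multicopy plasmid makes so much enzyme that production drops. That situation calls for testing uninduced cultures and inducing the construct in the wild type. Your gene is a single copy under its own promoter, expressed normally, and arabinose is just a nutrient here. You have no need for an inducer series.

Report percent rescue as 100 × (C − M)/(W − M), using normalized yields from the restored strain for C, the empty-cassette mutant for M, and the empty-cassette parent for W. Include the variation among independent cultures.

Then follow the ordinary route. Confirm the integrated sequence if you have not already. A transposon at the start of an operon often reduces expression of later genes, so measure those transcripts and try restoring the whole operon. Make an in-frame deletion of the first gene to learn whether it is needed in its own right. If downstream expression is normal, sequence the mutant's genome to look for a second lesion.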